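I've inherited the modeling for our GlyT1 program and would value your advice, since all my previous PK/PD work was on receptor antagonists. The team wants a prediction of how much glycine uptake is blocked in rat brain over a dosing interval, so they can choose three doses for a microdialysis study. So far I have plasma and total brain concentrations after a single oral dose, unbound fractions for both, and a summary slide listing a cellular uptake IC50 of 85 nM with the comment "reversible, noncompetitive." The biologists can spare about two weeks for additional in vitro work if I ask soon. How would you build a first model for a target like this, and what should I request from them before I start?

I'd start with a direct inhibition model driven by unbound brain concentration, and ask the biologists first to verify "noncompetitive."

Fit the plasma PK, convert brain levels to unbound, and use a constant brain to plasma ratio unless brain visibly lags. Fractional inhibition is then Cu/(Cu + IC50), so 85, 255 and 765 nM give 50%, 75% and 90%.

Mechanism matters because blocking uptake raises extracellular glycine. A purely noncompetitive inhibitor keeps its potency, whereas a competitive one follows IC50 = Ki × (1 + glycine/Km). A slowly dissociating competitive compound can look noncompetitive in a short assay, just like an insurmountable receptor antagonist. An apparently noncompetitive compound could also gain potency severalfold if glycine drives the transporter into a conformation it prefers. That may not apply to GlyT1, but noisy Km estimates can hide it, so check IC50 directly.

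I'd request these, in order:

1. Get the existing curves and conditions, including species, glycine concentration, timing, temperature and any protein. The 85 nM may be neither a rat value nor a free concentration.
2. Run glycine saturation curves at several inhibitor concentrations under linear uptake, comparing preincubation with simultaneous addition. With matched timing, measure IC50 at glycine well below, near and well above Km.
3. Measure recovery after washout. If it is slow relative to brain elimination, use association and dissociation rates in the model.
4. Measure potency at rat GlyT1 at 37 °C, using transfected cells or a forebrain preparation.

If IC50 shifts with glycine, fit 1/IC50 = (1 − θ)/Kic + θ/Kiu and use that in the model. Here θ = glycine/(Km + glycine), and Kic and Kiu are apparent inhibition constants for the resting and glycine-saturated transporter.

To predict the microdialysis readout, add a turnover model in which glycine enters at a constant rate and leaves through GlyT1 and a second, uninhibited route. With linear clearance, the steady-state rise over baseline is 1/(1 − f × I), where I is fractional inhibition and f is GlyT1's share of clearance. You won't know f yet, so simulate a range.

Choose doses giving roughly 25%, 60% and 90% average inhibition, subject to tolerability, and report peak and trough for each. If mechanism remains unresolved, simulate both competitive and noncompetitive inhibition with potency varied threefold either way, and widen the dose spacing accordingly. Collect PK during the study, since dose proportionality is still an assumption.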